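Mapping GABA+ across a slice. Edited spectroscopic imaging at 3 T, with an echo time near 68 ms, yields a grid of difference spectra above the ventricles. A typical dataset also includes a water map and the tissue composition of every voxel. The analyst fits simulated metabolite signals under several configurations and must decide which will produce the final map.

Analysts commonly keep the configuration with the lowest fit error, but this can reward misassignment. Lacking a macromolecule term, the model may broaden GABA until it includes both macromolecules and an extraneous 3.2 ppm peak, contaminating the map.

Instead, average the data and fitted components across voxels and superimpose them. Accept leftover peaks if GABA stays clear of 3.2 ppm and the baseline does not lift beneath it. As supporting evidence, water-referenced values without tissue correction should increase with grey matter content. This guidance derives from single voxels, so repeat the inspection in several regions.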